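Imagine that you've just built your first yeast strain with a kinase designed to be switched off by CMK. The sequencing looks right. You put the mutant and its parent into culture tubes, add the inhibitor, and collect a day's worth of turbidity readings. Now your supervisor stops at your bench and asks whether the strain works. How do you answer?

You pour some plates first. In a tube, the kinase can start coming back in about one cell cycle, so you may have spent the day measuring recovery. On agar, the block can last for days. Spot dilutions of both strains on 10 micromolar CMK and on solvent alone, wait two or three days, and look for a drug effect confined to the mutant. When you need liquid, measure substrate phosphorylation at fifteen minutes, or top up every twenty to thirty. Other labs have had varying results, so try both formats yourself.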